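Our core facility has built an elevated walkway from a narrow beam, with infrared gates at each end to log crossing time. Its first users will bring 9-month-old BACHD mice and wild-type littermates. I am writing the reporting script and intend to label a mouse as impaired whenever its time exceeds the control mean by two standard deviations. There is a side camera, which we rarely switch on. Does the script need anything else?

Switch the camera on for every run, because the gates cannot tell a sure-footed crossing from a scramble. Between 2 and 12 months, BACHD mice can complete beam and pole tasks ahead of controls while slipping more and doing poorly on the rotarod. Young N171-82Q mice can also finish early on the pole. Your cutoff could therefore pass the very animals it should catch.

1. Store a foot-slip count and any fall beside each gate time, scored blind to genotype.
2. Record hesitation at the start separately from travel time.
3. Compare genotypes with two-sided tests, and flag unusual times at both extremes.
4. Plot slips against time for each mouse, and add rotarod results where available. A quick crossing with extra slips should never be labeled good coordination.
5. Have users enter the model, age and task, and set expectations for that combination.

Faster completion is not a consistent finding across laboratories, and explanations such as urgency to escape the height are untested. Run a pilot on this walkway before the script assigns any labels.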